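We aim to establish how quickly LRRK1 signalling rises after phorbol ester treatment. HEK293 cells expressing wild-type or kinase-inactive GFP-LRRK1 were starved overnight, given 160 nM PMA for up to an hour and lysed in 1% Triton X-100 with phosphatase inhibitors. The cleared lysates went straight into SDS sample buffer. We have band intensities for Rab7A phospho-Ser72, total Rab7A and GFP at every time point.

Triton causes an underestimate when LRRK1 is immunoprecipitated and must then phosphorylate a substrate in a tube. These lysates went directly into sample buffer, so the phosphate being measured was added in living cells. Triton suits that readout and extracts Rab7A well, and the analysis will proceed as usual.

We will divide phospho-Ser72 by total Rab7A in each lane, express each ratio relative to untreated wild-type cells and plot it against time. The kinase-inactive line will show the background, and GFP will be used to check that expression is comparable.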